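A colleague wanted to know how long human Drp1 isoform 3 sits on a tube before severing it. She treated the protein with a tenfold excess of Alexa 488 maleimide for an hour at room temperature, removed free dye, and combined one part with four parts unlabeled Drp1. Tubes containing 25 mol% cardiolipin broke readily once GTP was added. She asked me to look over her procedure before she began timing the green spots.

The cutting does not show that her labeled protein works, because the unlabeled majority could account for all of it. Her labeling conditions essentially eliminate lipid-stimulated GTPase activity, even at about one dye per monomer, and can cost membrane binding too. The green spots may therefore underreport the working scaffolds. I recommended that she postpone the timing and do the following.

1. Prepare monomeric EGFP fusions at each terminus, or a BODIPY-FL iodoacetamide conjugate, and inspect them for solubility and aggregation. Either fusion can lose over half its activity. BODIPY can preserve stimulation, but it raises basal activity, perhaps through aggregation, and has not been shown to support severing.

2. Assay each candidate by itself, with wild type in parallel. This is the decisive step. Incubate 1 µM protein and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂, with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). Measure phosphate release with malachite green and divide the rate with lipid by the rate without. Reject ratios near one, and compare absolute rates as well.

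3. Leave the candidate alone on tubes for ten minutes, wash, and confirm that it remains bound.

4. Image a candidate that passes both tests. One workable recipe, not necessarily the best, is 0.5 µM C-terminal fusion plus 0.5 µM unlabeled Drp1 on her present tubes, in the same buffer with 1 mM GTP at 25 °C.

5. Score the fraction of tubes cut in the lipid channel against unlabeled Drp1 at matched radii, and reduce the probe's share if cutting suffers. Rule out the template first, since fission without adaptors needs about 20 mol% cardiolipin, declines above a 200 nm radius and fails above 250 nm.

Experience with these probes varies between labs, especially over which terminus to tag, so her own tests should settle the choice.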